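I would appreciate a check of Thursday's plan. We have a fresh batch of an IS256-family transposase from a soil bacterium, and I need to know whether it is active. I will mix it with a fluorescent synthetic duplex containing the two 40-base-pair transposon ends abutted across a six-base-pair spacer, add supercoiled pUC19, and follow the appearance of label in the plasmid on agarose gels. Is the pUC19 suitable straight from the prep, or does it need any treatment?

Use it as it is. Supercoiling becomes a concern when a plasmid is the donor and the enzyme must join its two ends into a Figure-eight, a step that can require prior linearization. Your duplex already supplies the joined ends. The plasmid is only an integration target, and supercoiled DNA is the usual, generally favorable choice for that role.

1. Check on a gel that the pUC19 is mostly supercoiled, so that existing nicked plasmid does not confuse your reading.
2. Start with about 0.25 micromolar transposase in your usual magnesium buffer, since high concentrations can cause aggregation.
3. Include a no-protein reaction and one without the duplex. The second reveals nicking that is independent of integration.
4. Sample at several times, stop with EDTA and remove the protein before loading.
5. Image the label before staining total DNA. Insertion of one end should give labeled relaxed circles, while concerted insertion of two separate ends should give labeled linear product.

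Protein-dependent labeling that grows with time will show that this batch is active for integration.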